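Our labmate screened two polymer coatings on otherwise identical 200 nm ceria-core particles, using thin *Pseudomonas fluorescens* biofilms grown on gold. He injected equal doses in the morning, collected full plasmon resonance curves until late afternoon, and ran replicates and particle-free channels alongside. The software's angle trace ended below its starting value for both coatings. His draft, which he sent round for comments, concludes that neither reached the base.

Reanalyse the saved curves for minimum reflectivity before rejecting either coating. Fit the bottom of each dip with its original depth preserved, subtract the value at injection, and remove the corresponding change in the particle-free channels. A persistent increase beyond replicate variation points to penetration, and its size and speed give the ranking.

The draft's conclusion does not follow from the angle trace. Loosening near the gold can outweigh the refractive index added by particles for about a working day, so a successful coating can show the same decline as an unsuccessful one. Scattering by particles at the base can already be making the dip shallower during that decline.

The waveguide feature would not settle the matter, because it can be lost as the total internal reflection edge rounds, which also happens in maturing films.

Experience with this readout is limited, and restructuring can raise the minimum too. He should verify depth with confocal imaging and, if possible, repeat the exposure for one to two days to see whether the angle eventually passes baseline.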